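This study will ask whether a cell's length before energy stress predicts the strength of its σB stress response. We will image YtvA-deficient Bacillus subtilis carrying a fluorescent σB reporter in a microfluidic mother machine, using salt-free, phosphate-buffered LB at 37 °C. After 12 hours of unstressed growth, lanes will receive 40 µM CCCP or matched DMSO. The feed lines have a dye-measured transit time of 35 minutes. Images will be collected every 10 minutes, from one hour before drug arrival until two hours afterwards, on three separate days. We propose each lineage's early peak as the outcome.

**Choice of outcome.** The early peak will be used as proposed. An early window fails when a stressor induces the reporter slowly. In this strain and device, 60 µg/ml mycophenolic acid takes about three hours to produce half of its eventual, sustained signal, and it must be scored on its plateau. Our only stressor is 40 µM CCCP, which under these conditions reaches half-maximum inside half an hour and gives a transient response. Early scoring captures that response, whereas a late window would miss its peak.

**Procedure.**

1. Time zero will be the medium switch plus 35 minutes, so that transit through the tubing is not counted as exposure.
2. Dying lineages and crowded channels will be excluded by the same rules in drug and solvent lanes. This has little effect on population averages, but it removes spurious single-cell peaks. It is especially important here because individual peaks are the outcome.
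3. Reporter signal will be expressed as background-subtracted mean intensity per pixel, so that longer cells do not score higher simply by being larger.
4. Each lineage's baseline will be its mean signal during the hour before arrival. Its length will be taken from the last frame before arrival.
5. The response will be the highest signal in the two hours after arrival, minus that baseline.
6. DMSO lineages will be processed identically to show how large a peak arises from ordinary fluctuation.
7. Response will be regressed on length, treatment and their interaction, with a term for experimental day. The interaction measures whether length predicts the response specifically under CCCP.

**Reporting.** We will present the interaction with its confidence interval, the slopes for each day, and the number of excluded lineages. Acquisition will end two hours after CCCP arrives, and the early peak will be the primary outcome.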